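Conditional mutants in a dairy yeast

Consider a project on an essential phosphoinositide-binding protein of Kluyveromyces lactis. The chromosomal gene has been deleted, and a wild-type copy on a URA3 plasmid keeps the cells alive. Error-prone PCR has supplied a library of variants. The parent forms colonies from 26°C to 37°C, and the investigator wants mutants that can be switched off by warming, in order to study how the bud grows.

Score the library at intermediate temperatures as well as the highest one, and keep every clone that grows cool but fails on any warmer plate. A simple comparison of 26°C with 37°C assumes that defects deepen steadily with heat. However, cells respond to heat, and their responses may compensate for a faulty protein. In Saccharomyces cerevisiae, some full-length boi1 mutants fail at 35°C but grow at 37°C, possibly because extra PI(4,5)P2 supports a weakened PH domain. Hotter plates cannot be trusted to reveal such mutants.

In practice, carry the library on a centromeric plasmid suited to the host, since integration can miss alleles that plasmids recover. Remove the covering plasmid on 5-FOA at 26°C. Replicate to 26°C, 33°C, 35°C and 37°C, measure the shelf temperatures, and score after two days. Spot serial dilutions of each candidate beside the parent across that range, and choose its restrictive temperature from the result.

This recovery is documented for one gene in one strain background. In another species, the extra plates are inexpensive insurance and will show whether it occurs.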